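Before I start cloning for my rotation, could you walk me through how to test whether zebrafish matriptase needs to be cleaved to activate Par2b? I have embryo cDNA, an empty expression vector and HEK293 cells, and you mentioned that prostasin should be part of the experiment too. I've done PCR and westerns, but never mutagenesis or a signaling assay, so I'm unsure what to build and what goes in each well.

You'll compare normal matriptase with an uncleavable version, using a luciferase reporter to measure Par2b activation. Amplify full-length matriptase (st14a), Par2b (f2rl1.2) and the inhibitor Hai1a (spint1a), which helps matriptase express properly. Give each a Kozak sequence, and tag matriptase at its C-terminus. You also need full-length, untagged prostasin, and a human or mouse clone is a reasonable start. Cotransfect it rather than adding soluble protein, because uncleaved matriptase probably needs its partner anchored in the membrane.

Next, make two matriptase mutants, finding the positions by alignment with the human protein. Changing the activation-site arginine (human R614) to glutamine prevents cleavage, and changing the catalytic serine (human S805) to alanine gives your dead control. Mutagenesis is just whole-plasmid PCR with primers carrying the change, so use a kit such as Q5 and sequence the entire plasmid afterward.

In 24-well plates, start each well with about 100 ng SRE-firefly luciferase, 10 ng Renilla, 50 ng Par2b and 25 ng Hai1a. Add 50 ng of empty vector, wildtype, uncleavable or dead matriptase, each with and without 50 ng prostasin. Run those eight conditions in triplicate, topping up to 400 ng with empty vector. Include wells lacking Par2b, since HEK293 cells have their own PAR-2, and a positive control given 10 nM trypsin for the last six hours. Switch to serum-free medium the day after transfection, read the next morning, and divide firefly by Renilla.

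If the uncleavable form beats the dead control in three independent experiments, and needs Par2b to do so, cleavage isn't required. Confirm on a reducing western that it is expressed and lacks the roughly 30 kDa protease fragment. If only wildtype signals, lower Hai1a and try zebrafish prostasin before concluding that cleavage is essential. Clone Par2b first, so you can practice the assay with trypsin while making the mutants.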